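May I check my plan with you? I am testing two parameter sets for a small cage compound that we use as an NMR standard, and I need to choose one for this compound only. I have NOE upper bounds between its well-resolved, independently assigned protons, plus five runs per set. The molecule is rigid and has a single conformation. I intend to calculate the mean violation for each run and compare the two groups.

NOEs arise from cross-relaxation between nearby protons, averaged over all the conformations in the tube. When simulations visit different conformations, runs must be pooled before scoring, or violations are overstated. Your cage has just one conformation, so every run under a given parameter set yields essentially the same distances, and pooling would make no practical difference. Go ahead as planned. Within each run, average max(0, NOE-averaged distance − bound) over all restraints. Then report the difference between the two groups with its confidence interval, which answers your question about this compound.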